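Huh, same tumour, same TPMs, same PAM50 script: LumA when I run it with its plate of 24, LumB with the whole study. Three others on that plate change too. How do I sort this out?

Your script is almost certainly centring each gene on whichever samples you give it. The plate and the study have different medians, so borderline tumours flip.

- To confirm, save the whole-study medians, subtract them from the plate's log2 values and rerun with automatic centring and scaling off. All four should match their whole-study calls. If not, look for quantile normalisation or cohort-dependent gene filtering.
- Use one frozen reference from now on, since 24 samples make an unstable one. Take medians from the study, or an ER-balanced subset if its ER mix is skewed. Close calls can vary with the subset drawn, so if you use one, classify the whole study, then recentre on the equally weighted average of each gene's subtype means and freeze that. This needs all major subtypes present, but omit normal-like if scarce.
- Report the gap between the top two centroid correlations and flag close calls.

If that plate also separates on PCA without a case-mix explanation, check for a batch effect before finalising.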